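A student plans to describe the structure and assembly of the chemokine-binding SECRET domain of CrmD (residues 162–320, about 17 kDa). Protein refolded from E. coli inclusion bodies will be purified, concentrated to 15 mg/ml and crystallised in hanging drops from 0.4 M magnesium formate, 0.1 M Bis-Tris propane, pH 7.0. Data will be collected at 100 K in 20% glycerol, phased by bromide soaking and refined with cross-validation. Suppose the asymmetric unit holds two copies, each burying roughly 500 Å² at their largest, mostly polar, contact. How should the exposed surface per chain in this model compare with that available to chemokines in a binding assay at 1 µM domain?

Let's follow one molecule. At 15 mg/ml it is at about 0.9 mM, and as the drop equilibrates it meets neighbours constantly. It settles into a lattice, where even feeble contacts hold because many act together, and cooling fixes it there. In the assay it is roughly 900 times more dilute, with no lattice to support it.

Would it keep its partner? We would need a dimer dissociation constant around 1 µM or tighter for much pairing to survive. A mostly polar patch of 500 Å² is typical of crystal packing, whereas stable dimers usually bury considerably more, often around a hydrophobic core. Two copies in the asymmetric unit are no evidence of a biological dimer, so our molecule probably spends almost all its time alone.

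We should therefore expect a monomer at 1 µM, exposing roughly 500 Å² more per chain than the two-copy model shows. That is about 6% of a rough total of 8,000 to 9,000 Å², and it could matter if the patch overlaps the chemokine site. The student should calculate accessibility from an isolated chain, treat the contact patch as available, and check the assembly by SEC-MALS or analytical ultracentrifugation before describing any dimer.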